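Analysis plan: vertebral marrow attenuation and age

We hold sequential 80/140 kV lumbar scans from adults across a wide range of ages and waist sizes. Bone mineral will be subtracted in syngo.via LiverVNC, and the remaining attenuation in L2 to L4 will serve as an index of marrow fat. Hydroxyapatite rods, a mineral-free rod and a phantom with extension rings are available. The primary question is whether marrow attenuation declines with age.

Mineral subtraction will be validated before any regression. LiverVNC's default beam-hardening correction applies iodine's size dependence, which overcorrects calcium. In sequential abdominal scans, mineral reads roughly a fifth low and some stays in the marrow image. Denser, younger vertebrae would retain more, creating an age effect even with identical marrow.

1. We will disable the iodine correction. Entering a body-derived ratio while it remains on would count size twice.
2. At phantom diameters spanning our participants, we will regress the rods' 80 kV HU on their 140 kV HU. Each slope is that size's ratio. The trend must be measured, since it can rise with size in sequential scans yet fall in split-filter scans, where the correction can saturate results in either direction.
3. With basis materials matching the background, subtracted rods should match the mineral-free rod. Residuals climbing with concentration will prompt a lower ratio, and declining residuals a higher one.
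4. We will process each participant with the size-matched ratio and marrow-appropriate basis materials, then regress attenuation on age, adjusting for diameter.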